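When software finds that a mutant's leaf cells are shaped like wild type, you might conclude that the gene does nothing to shape. Yet extra lobing can be concealed, probably because the program misses or splits the largest, most intricate cells. Feeding it more images just repeats the omission.

Now think of collecting marine microbes on a sterilising filter. Many of the smallest pass through, so the community on the membrane underrepresents them, and a hundred membranes would agree on the same distorted picture. In each case, something is selectively excluded before the statistics begin.

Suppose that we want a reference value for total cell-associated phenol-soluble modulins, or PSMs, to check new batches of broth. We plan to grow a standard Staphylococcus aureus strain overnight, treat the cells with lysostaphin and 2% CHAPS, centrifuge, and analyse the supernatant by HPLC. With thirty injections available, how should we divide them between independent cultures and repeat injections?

Before dividing anything, notice that we too exclude material and then make a claim about the whole. Averaging cannot restore what never reaches the detector. The debris stands where the missed leaf cells and the filtrate stood, and PSMs may leave with it, adsorbed to released proteins or lipids. We could establish a beautifully precise reference that is too low.

Nobody has confirmed that mechanism, and the evidence comes from a single strain. Still, expect lysis before CHAPS to recover less PSM than simply washing intact cells, which means that the cleared lysate cannot be a total.

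So redefine the reference as extractable surface PSM. Vortex intact cells from 5 ml in 300 µl of 6 M guanidine hydrochloride for 10 minutes, then spin at about 20,000g for 5 minutes. Reserve injections for standards and for the medium, since the surface holds only about 10–20% of recovered PSM. Use a few to check repeatability, and spend the rest on washes from independent cultures.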